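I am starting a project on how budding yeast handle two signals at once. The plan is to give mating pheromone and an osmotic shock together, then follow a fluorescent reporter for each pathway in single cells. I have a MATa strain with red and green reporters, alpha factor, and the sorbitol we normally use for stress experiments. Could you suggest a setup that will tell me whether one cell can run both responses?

Use KCl for the shock. Although sorbitol is well tolerated alone, at 1 M with 10 µM alpha factor it can kill about a third of cells within two hours, several times the loss in 0.75 M KCl. Dead cells stop making reporter and can glow red, which makes the responses look mutually exclusive even though survivors can run both.

Prepare normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, and mix it 1:1 with log-phase culture. Include untreated and single-stimulus controls, plus identically treated cells without reporters.

Stain samples with 0.01% methylene blue before treatment, at two hours and at the end. Count several hundred cells per condition and divide blue cells by the total. These expectations rest mainly on one strain background, so if well over a tenth of yours die in KCl, use the controls to decide which dose to lower.

Analyze only living cells and report the fraction excluded. Continue for about three hours, because osmotic stress delays the mating response.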